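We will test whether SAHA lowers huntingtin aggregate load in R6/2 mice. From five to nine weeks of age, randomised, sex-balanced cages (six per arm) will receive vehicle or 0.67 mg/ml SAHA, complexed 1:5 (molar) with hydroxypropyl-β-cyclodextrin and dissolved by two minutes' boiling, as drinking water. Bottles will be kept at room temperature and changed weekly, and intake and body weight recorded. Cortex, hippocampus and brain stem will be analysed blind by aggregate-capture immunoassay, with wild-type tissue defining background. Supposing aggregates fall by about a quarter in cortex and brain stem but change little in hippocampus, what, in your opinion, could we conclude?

The natural reading is that four weeks of oral SAHA modestly lowers huntingtin aggregate load in cortex and brain stem. Randomised cages, blind analysis and a wild-type background support that comparison.

A week in a bottle at room temperature could matter if much of the drug precipitated or decomposed. However, SAHA at about 2.5 mM is held in solution by a fivefold excess of cyclodextrin, and its amide and hydroxamic acid groups hydrolyse slowly in near-neutral water. Any modest loss would lower the dose and shrink the effect, while traces of the hydrolysed acid, which lacks the strong zinc-binding group, are an implausible cause of a 25% reduction. All three regions are also supplied from the same bottle, so a declining dose would not single out hippocampus.

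The straightforward interpretation holds. Provided the differences exceed cage-to-cage variation, this SAHA regimen reduces detectable aggregate load by about a quarter in cortex and brain stem of R6/2 mice at nine weeks, with no clear effect in hippocampus.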